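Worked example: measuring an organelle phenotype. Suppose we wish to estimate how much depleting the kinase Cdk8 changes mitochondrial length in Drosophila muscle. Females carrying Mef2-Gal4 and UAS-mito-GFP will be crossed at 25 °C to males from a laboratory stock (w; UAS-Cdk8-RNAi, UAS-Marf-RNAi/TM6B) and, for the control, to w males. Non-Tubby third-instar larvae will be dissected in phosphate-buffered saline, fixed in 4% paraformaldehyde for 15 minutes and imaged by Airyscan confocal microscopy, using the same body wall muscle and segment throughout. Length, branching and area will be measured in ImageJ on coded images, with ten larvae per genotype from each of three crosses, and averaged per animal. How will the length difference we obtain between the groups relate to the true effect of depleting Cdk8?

Follow the paternal chromosome into the larvae you measure. As the stock is written, every non-Tubby larva inherits both UAS-Cdk8-RNAi and UAS-Marf-RNAi, and Mef2-Gal4 drives both in muscle. Your controls receive neither. Marf is the fly mitofusin, so depleting it impairs outer membrane fusion while fission continues, leaving short, rounded, poorly branched mitochondria. Fixation, imaging and averaging will carry that fragmentation into your final number. It is likely to rival or exceed the Cdk8 effect, and could hide any elongation that requires fusion.

Off-target silencing or genetic background could also alter length, but nothing here suggests an effect approaching that of directly targeting Marf.

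Your difference will therefore measure the double knockdown, most likely showing markedly shorter mitochondria, and will not give the size or even necessarily the direction of the Cdk8 effect. Use a stock carrying Cdk8-RNAi alone against a neutral hairpin in a matched background, and confirm with a second Cdk8 hairpin. Comparing the present stock with Marf-RNAi plus a neutral hairpin would tell you what Cdk8 depletion does when fusion is impaired, but you cannot recover its effect alone by subtraction, because the two need not be additive.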